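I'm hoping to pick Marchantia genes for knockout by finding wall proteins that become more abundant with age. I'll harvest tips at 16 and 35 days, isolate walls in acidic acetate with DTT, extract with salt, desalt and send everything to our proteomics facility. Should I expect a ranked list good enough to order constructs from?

I wouldn't expect a dependable ranking from that preparation. Five-week-old tips handled at pH 4.6 give dark brown to blackish extracts even with DTT present, and they stay dark through a 10DG column. If your two ages differ in extract quality, you could spend months knocking out genes chosen for a preparation artifact.

Grinding in 10 mM TCEP, 20 mM DTT and polyvinylpolypyrrolidone (PVPP) gives usable extracts across your age range. Adopt all three together, as TCEP probably matters but isn't established as the reason.

Start with spare 35-day tips, using several grams per grind because you'll recover only around 20 µg of protein per gram. In duplicate, set the mixture against 20 mM and 30 mM DTT, with 1% PVPP throughout, identical timing and the pH reset to 4.6. Also run the mixture without resetting, and note its pH.

Choose a buffer that leaves the extract at most light brown, with adequate protein and repeatable gel bands. Grind both ages in it, and rank your candidates from those samples.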